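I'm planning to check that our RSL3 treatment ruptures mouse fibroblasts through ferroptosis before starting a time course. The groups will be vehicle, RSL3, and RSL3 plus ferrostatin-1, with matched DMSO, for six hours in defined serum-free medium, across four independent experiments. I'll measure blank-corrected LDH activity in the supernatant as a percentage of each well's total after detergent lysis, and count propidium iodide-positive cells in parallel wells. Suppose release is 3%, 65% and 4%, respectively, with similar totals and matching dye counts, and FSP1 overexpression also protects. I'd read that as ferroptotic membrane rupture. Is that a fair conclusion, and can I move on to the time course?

LDH release works as a measure of rupture when the enzyme stays inside intact cells, remains active after escaping, and can be compared with a trustworthy total. Six hours in cultured fibroblasts fits those conditions well. Serum can contribute its own LDH, but your medium has none and you subtract the blank. Differences in cell number could distort raw release, but you normalize within each well. If RSL3 or the accompanying oxidation were substantially inactivating the enzyme, the totals should fall, and yours would be similar.

Could ferrostatin-1 merely suppress the assay signal? That should also lower its detergent totals, and it would not explain the matching propidium iodide counts, which report membrane permeability without relying on LDH chemistry. Serum withdrawal can change sensitivity to oxidative death, so the size and timing of the effect belong to this medium, but 3% release with matched DMSO shows that neither medium nor solvent is causing appreciable rupture alone.

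Neither readout identifies the death pathway, so that part rests on your interventions. The usual reasoning is that RSL3 disables GPX4-dependent protection against lipid peroxides, while ferrostatin-1 stops the resulting radical chain reaction. That logic was established in cultured mammalian cells, and your fibroblasts are an ordinary setting for it. RSL3 can hit other proteins, but unrelated toxicity would be unlikely to fall from 65% to 4% with a lipid radical trap. Protection by FSP1 adds a genetic route to suppressing the same chemistry, making a peculiarity of ferrostatin-1 an unconvincing explanation. Rupture secondary to apoptosis fits that double protection poorly as well. You are also not claiming that GPX4 is the drug's only target, so you need not establish that.

If those results hold across your four independent experiments, ferroptotic membrane rupture is a fair conclusion. Go ahead with the time course as planned.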